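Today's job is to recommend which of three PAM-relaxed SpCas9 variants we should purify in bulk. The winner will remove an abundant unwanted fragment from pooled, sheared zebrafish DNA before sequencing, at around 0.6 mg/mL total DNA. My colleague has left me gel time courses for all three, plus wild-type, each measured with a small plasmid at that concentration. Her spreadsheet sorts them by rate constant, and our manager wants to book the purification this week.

What we need is the fraction removed from zebrafish DNA, and a rate in plasmid cannot give me that. Weight for weight, sheared genomic DNA can be far more inhibitory. All three candidates could produce nothing at our working concentration. A wild-type rate check could falsely reassure me too, since its fast phase may barely change while its yield drops to around a fifth.

I only know that magnitude for sheared salmon DNA, and the explanation is open, so a pilot comes before the booking.

First I will determine each preparation's active fraction from an equimolar enzyme and target endpoint. Then I will set up independent plasmid and zebrafish series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, with labeled target already present when the ribonucleoprotein goes in. Sampling will span seconds to two hours.

The spreadsheet needs an amplitude column, fitted freely against total target. Flat curves get a detection limit and a lower dose. I will recommend the variant that removes enough target at a usable DNA concentration, even if that means diluting our pools.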